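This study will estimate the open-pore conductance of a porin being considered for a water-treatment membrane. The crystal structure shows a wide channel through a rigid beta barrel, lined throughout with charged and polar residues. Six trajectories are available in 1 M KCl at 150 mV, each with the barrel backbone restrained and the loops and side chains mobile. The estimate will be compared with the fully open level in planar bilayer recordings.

Ion flow through a wide pore depends on its staying hydrated. Backbone restraints can therefore disguise closure where helices would otherwise close in and dry a hydrophobic cavity. This lumen is polar and sits in a rigid barrel, so that mechanism does not apply, and we will use the restrained trajectories as they stand. For each, we will sum the net charge carried through by potassium and chloride, divide by elapsed time to obtain current, and divide by 150 mV to obtain conductance. We will compare the mean and its standard error with the recorded open level.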